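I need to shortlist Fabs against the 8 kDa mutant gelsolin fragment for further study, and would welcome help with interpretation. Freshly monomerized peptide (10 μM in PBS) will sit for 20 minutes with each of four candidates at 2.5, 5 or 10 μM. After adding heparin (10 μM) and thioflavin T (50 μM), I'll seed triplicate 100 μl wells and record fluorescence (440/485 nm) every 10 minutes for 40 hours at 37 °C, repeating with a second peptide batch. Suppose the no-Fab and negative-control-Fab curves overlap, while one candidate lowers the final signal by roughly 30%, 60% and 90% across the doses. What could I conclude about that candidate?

Let's ask what differs between candidate and control wells besides possible inhibition. The control Fab matches protein load and, if prepared alike, buffer, so its overlap with the no-Fab curve disposes of generic protein effects. What it cannot cancel is anything peculiar to the candidate's binding surface.

Could that surface interfere with the dye? We have 50 μM thioflavin T and at most 10 μM Fab, so even tight one-to-one binding removes only a fifth of the dye, and an ordinary Fab absorbs essentially nothing at 440 or 485 nm. Alternatively, the candidate might coat fibrils and hide dye sites, which a nonbinding control would never do. But we would need a bulky 50 kDa protein to exclude a small dye from about nine tenths of its sites, on a fibril that repeats every 0.5 nm or so. Some masking is possible, but that much is unlikely.

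Could it instead soak up heparin, which promotes aggregation here? The two are equimolar at the top dose, so we should consider it. However, we already lose 30% of the signal with heparin in fourfold excess, and each chain offers several binding sites. We would need an unusually avid heparin binder, and nothing given suggests one.

Now we put the ratios on the board. We have 0.25, 0.5 and 1 Fab per peptide, giving reductions of 30%, 60% and 90%. That is close to what we would expect if each Fab kept about one peptide out of fibrils.

So we should shortlist this candidate as a specific, dose-dependent inhibitor of heparin-induced amyloid formation over 40 hours. The pattern fits roughly stoichiometric sequestration without proving that mechanism, and the full curves will tell us whether we have lower plateaus or delayed growth. In follow-up, pelleting and electron microscopy would confirm fewer fibrils and show whether the spared peptide stays soluble.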